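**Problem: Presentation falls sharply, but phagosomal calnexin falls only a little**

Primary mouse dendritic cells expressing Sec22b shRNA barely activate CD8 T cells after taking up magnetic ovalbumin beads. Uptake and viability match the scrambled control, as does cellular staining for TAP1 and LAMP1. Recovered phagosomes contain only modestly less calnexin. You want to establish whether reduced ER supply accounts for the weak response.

The usual first response is to push the knockdown harder. That may deepen a second defect, because Sec22b shRNA can strip cells of most storage endosomes while TAP1 and LAMP1 stay normal. Losing their aminopeptidase, IRAP, is sufficient to speed maturation and compromise cross-presentation.

**Check:** Label Sec22b, IRAP, syntaxin 6 and GM130. Collect matched, unsaturated confocal stacks of ten planes or more. Most importantly, plot IRAP and syntaxin 6 means against each cell's remaining Sec22b. A joint decline suggests compartment loss, whereas normal levels argue against it. Compare syntaxin 6 signal per area outside and inside the Golgi to detect relocation.

**If both decline:** Feed beads for 20 minutes, chase for zero or 40, and analyse isolated phagosomes by flow cytometry. Look for early LAMP1 and Rab7 and faster ovalbumin disappearance. Compare these and calnexin with IRAP knockouts, since inhibitors leave maturation apparently unchanged.

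**Caution:** The link depends on one potentially off-target hairpin, and causation is unsettled. Verify that shRNA-resistant Sec22b brings back both endosomes and presentation.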